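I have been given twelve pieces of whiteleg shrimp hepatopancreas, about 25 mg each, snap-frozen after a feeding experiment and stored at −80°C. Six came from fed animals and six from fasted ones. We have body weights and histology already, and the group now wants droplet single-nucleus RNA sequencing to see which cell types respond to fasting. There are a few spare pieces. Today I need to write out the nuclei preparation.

What matters is that this hepatopancreas is frozen. Thawing in buffer already frees its nuclei, so the customary Tween-20 would attack them directly and could ruin them. I will thaw each piece in ice-cold, detergent-free salt-Tris buffer, mince for one minute, and pipette for 30 seconds each with a P1000 and a P200. With no lysis incubation, I will strain out debris at 40 µm and then 20 µm before washing. The evidence for this is only qualitative, so I will first stain a spare preparation and look for smooth, intact nuclei.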